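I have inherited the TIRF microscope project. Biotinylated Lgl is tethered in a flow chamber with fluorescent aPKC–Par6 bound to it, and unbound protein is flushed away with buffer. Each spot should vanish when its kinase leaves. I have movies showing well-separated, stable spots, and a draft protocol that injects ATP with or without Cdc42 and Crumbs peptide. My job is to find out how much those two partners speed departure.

I need to consider what is in the active site when the movie starts. In a cell, it is probably ADP left from the first phosphorylation, and the partners seem to help that ADP leave. On washed beads, most of these complexes behave as though the site is empty, and my flushed chamber should be no different. ATP would enter directly and clear most spots within minutes, with or without partners. A faster frame rate would only give me a better measurement of the wrong step. I have to put ADP back.

First, I will fill the chamber with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and hold the stage at 16 °C. I will try 10–15 minutes and keep ADP in every later solution, treating both as guesses to test.

Next, I will record the starting field and inject 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, with 100 µM ATP added just before injection. I will avoid a long, warm soak in the partners, which can dislodge kinase by themselves.

Then I will image for 15 minutes, normalize kinase spots per tethered Lgl to time zero, and correct for bleaching using an ADP-only chamber. Fitting F(t) = P + (1 − P)exp(−kt) gives the persistent fraction P and the initial rate k(1 − P), which I will compare with ATP alone. Nearly flat traces get an early slope instead.

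My other chambers will receive both partners without ATP, each partner separately with ATP, and AMP-PNP, which should not stand in for ATP because it cannot support phosphorylation.

The ADP explanation comes from a small amount of bead kinetics, with no direct occupancy measurement. My first session will therefore compare ATP alone in loaded and unloaded chambers. Loading should preserve the spots, and including both partners should clear them. If a burst of losses survives loading, I will extend the incubation or increase ADP.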